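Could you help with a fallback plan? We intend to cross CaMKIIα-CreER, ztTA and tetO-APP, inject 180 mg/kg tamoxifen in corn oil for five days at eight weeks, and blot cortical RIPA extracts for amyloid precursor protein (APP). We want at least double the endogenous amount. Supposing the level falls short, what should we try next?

You are reading only the last step of a sequence, so a weak response and a broken connection could look much alike. Components that perform well separately can produce nothing together, and pushing the input won't mend a later break.

You might therefore blame induction and raise an already hazardous tamoxifen dose, losing mice for no gain. I would suspect the converter first. Despite its strong promoter and good reporter record, ztTA can give no detectable cortical transgene in this cross. The evidence is limited and the cause unknown.

Probe with human-specific 6E10 beside a known positive lysate to distinguish little from none. If there is none, checking stop-cassette excision and tTA transcripts should help locate the break. The practical move is to switch to ROSA-LNL-tTA, which gives two to three times endogenous APP with your other alleles. Since you haven't started, I'd use it from the outset.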